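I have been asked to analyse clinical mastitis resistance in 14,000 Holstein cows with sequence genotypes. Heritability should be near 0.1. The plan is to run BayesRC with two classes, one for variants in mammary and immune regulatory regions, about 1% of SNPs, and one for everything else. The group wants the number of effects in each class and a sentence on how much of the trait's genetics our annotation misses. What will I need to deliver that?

The sentence about what we miss will take most of the work. I can't just read it off the remainder's count. In simulated cattle traits at this sort of heritability, BayesRC can put two thirds or more of its effects outside a class containing every causal variant. That means a few thousand effects, nearly all tiny, where there is nothing to find. The total can still be about right, so a sensible total won't reassure me.

I need to know what our own analysis would return if the annotation were perfect.

1. I'll fit the real trait and tabulate posterior mean counts by class and mixture component. For each class, I'll sum the non-zero counts and divide by its number of SNPs. Comparing those rates can show which class is enriched, though the contrast may come out too small.

2. I'll simulate several traits on these same 14,000 cows, drawing all causal variants from the regulatory class. I'll cover plausible architectures, say 1,000, 3,000 and 5,000 variants with different mixes of effect sizes. Each cow's genetic value, g, is the sum of her allele counts times their effects. Adding noise with variance var(g) × (1 − h²)/h² gives our heritability.

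3. I'll refit each trait with the real run's classes, priors and chain length, then set its outside counts beside the real ones. This is the comparison the conclusion rests on, so it gets first call on cluster time.

4. I'll repeat with perhaps 10%, 25% and 50% of the causal variants moved outside, and list every scenario that reproduces our table.

If the perfect annotation yields far fewer outside effects than mastitis does, I'll report the excess as possible missed signal, along with the compatible fractions. If it yields about as many, I'll write that our counts show neither that the annotation misses anything nor that it captures everything.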